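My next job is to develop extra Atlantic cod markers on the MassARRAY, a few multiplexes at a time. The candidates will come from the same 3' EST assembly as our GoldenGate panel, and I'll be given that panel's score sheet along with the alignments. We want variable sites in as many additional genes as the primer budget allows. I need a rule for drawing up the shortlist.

The natural first move is to cross off every contig that didn't deliver a marker. But that lumps failed assays together with monomorphic ones. With cod GoldenGate assays, a second site on a failed contig pays off about half the time, on a par with an untouched contig. After a monomorphic result, it pays off about a third of the time. Crossing off both would cost me good genes.

That pattern is known from one array, and I'm changing the chemistry, so I'll treat it as a working expectation. I'll take SNPs with four or more reads and a minor allele frequency over 25%, then make two queues. Untried contigs and new sites on failed contigs share the first. Monomorphic contigs wait in the second unless we need the gene.

I'll also record markers per assay for all three histories. If each reaches roughly 150 assays and the yields look alike, I can merge the queues. For now, I'm ordering from the first queue, provisionally allowing two assays per marker.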